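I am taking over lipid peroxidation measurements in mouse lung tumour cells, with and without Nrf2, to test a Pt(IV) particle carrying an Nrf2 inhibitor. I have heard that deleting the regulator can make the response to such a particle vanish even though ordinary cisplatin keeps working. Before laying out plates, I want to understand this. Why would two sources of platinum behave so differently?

The oxidation state is what stands out. Pt(IV) has to be reduced before it releases anything, and I am deleting a gene that controls cellular reductants. Slower activation is therefore the likely explanation, as cisplatin skips that reduction. But the particle also needs endocytosis and carries an inhibitor, so poorer uptake or loss of the target could be responsible.

The effect is known for a cisplatin–glycyrrhetinic acid nanoparticle in HepG2 cells, which gives me a reason to check my mouse line. Laboratories also disagree about the need for glutathione and the strength of knockout responses to cisplatin. My first plate will carry vehicle, particle and free cisplatin on both genotypes.

A glutathione assay cannot tell me the cause, because protein cysteines may do the reducing. Whatever it reads, I need a time course in each genotype, with total platinum for uptake and liquid chromatography–mass spectrometry of intact prodrug and freed inhibitor for release. I will book those measurements now and leave the mechanism unassigned until they are done.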